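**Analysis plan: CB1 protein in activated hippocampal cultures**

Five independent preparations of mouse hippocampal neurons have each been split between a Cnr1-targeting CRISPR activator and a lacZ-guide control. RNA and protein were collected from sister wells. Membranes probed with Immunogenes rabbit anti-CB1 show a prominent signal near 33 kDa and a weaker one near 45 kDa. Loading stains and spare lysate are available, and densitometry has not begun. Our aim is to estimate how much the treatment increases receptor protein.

**Primary outcome.** We designate the ~45 kDa band in advance. We expect it to increase about two- to fivefold, with the ~33 kDa band remaining near baseline.

**Rationale.** Disappearance in a knockout establishes dependence on the gene, but leaves open whether a band follows increased expression. Measuring the prominent band could make successful activation look like failure, and pooling the bands would dilute the response.

**Procedure.**

1. We will run a lysate dilution series and choose a linear exposure for each band, because saturation can also make a signal look constant.
2. We will subtract background and normalize each band to its lane's loading stain.
3. We will divide each normalized value by the control mean for the same band.
4. We will report both fold changes, labeled by apparent mass because the bands' identities are unresolved.
5. We will compare protein with mRNA for direction only.

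**Verification.** Evidence for this pattern is limited, and laboratories differ in what they see. We will test our conclusion by probing the spare lysate with Cayman anti-CB1.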